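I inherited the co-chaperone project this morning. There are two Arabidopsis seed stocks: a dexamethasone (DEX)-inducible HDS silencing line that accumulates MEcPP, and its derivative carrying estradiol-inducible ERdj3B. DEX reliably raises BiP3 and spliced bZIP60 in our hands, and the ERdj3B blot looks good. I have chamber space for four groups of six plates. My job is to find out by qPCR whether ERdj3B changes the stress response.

First I must reserve plates for the parent given DEX plus estradiol. Estradiol can pull both markers down without the overexpression construct, even while silencing and MEcPP hold steady. If I used only the derivative, the chemical and the extra protein would always arrive together. I could report relief that ERdj3B never provided, or overlook an enhancement.

Since DEX induction is established, my unstressed baselines can wait. Everything gets DEX, and my groups are parent with vehicle (1), parent with estradiol (2), derivative with vehicle (3), and derivative with estradiol (4). I'll treat them together after germination, because germinating on estradiol can stunt seedlings, and use the mildest exposure that reliably induces protein.

For each plate I'll take y = Ct(reference) − Ct(marker). From the group means, ERdj3B's log2 effect is (y4 − y3) − (y2 − y1). The two-way ANOVA interaction supplies my test and confidence interval. I'll also check silencing throughout and compare groups 1 and 3 for leakiness or insertion effects.

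Evidence on the suppression is thin, so I need y2 − y1 to tell me its size at our dose.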